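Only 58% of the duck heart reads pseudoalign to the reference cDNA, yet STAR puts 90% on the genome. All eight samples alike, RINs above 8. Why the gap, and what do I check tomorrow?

Most likely the missing reads come from sequence absent from the cDNA reference. STAR can place reads anywhere in the genome, while pseudoalignment only sees annotated transcripts.

Tomorrow, run Qualimap or RSeQC on one BAM for exonic, intronic and intergenic fractions, run `samtools idxstats`, and inspect the biggest unassigned peaks in IGV.

- Reads just beyond gene ends or in spliced intergenic clusters mean missing UTRs and genes, my best bet in duck. Run StringTie on all eight, merge with the reference, extract transcripts with gffread and requantify.
- Intronic reads mean pre-mRNA, especially in ribo-depleted libraries. That is normal, and exonic counts remain usable.
- Large mitochondrial or noncoding piles may be missing from your index. Heart is rich in mitochondrial RNA, and Ensembl keeps ncRNA in a separate FASTA, so add whichever is absent.
- If reads are overwhelmingly in annotated exons, check the strandedness setting and that the FASTA is complete and matches the GTF release.

Also run featureCounts with the correct strandedness. If it assigns roughly 58% of input reads too, the two methods agree and the pseudoaligner is fine. For differential expression of known genes, you can then proceed. If genes you care about are missing, try the other provider's annotation, RefSeq or Ensembl, before assembling your own.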